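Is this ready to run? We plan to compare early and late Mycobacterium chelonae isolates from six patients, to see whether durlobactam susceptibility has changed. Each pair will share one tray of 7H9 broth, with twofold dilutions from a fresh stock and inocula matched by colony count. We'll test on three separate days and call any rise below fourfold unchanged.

Best answer: Uneven inocula would be the usual complaint, but your colony counts cover that.

I'm less comfortable that every measurement uses one way of growing the cells. Strains can look alike in one growth format and differ widely in another, and repeating the first won't reveal it. Here the format is liquid culture, and you could end up calling a resistant late isolate unchanged.

For your species that is only a suspicion, but it happens in the related M. abscessus. Losing the penicillin-binding protein PonA1 can raise the durlobactam MIC more than sixteenfold on agar, while the broth MIC doubles at most. Nobody knows why.

Add agar dilution before you start. Use 7H10 with twofold steps from 1 to at least 128 mg/L, plus drug-free wells, and test each pair beside a susceptible reference. Validate the reading time and temperature, since M. chelonae prefers about 30 °C. Look for a repeatable rise of fourfold or more on agar, and don't report unchanged susceptibility from broth alone.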